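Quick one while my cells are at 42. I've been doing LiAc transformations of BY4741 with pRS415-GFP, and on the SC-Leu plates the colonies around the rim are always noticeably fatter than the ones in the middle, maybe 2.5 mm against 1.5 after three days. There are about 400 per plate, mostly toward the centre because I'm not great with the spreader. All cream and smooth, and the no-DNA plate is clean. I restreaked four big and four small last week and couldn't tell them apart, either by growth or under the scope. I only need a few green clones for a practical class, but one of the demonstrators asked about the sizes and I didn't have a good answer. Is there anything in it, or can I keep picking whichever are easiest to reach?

Keep picking whichever are easiest to reach. The size difference is just crowding. Colonies in the middle compete for nutrients, while those at the rim have fewer neighbours and more agar to draw on. Your restreaks were the right test, since the difference vanished once they grew under the same conditions.

For the class, I'd do the following:

- Pick four to six well-separated colonies and streak them on SC-Leu. The rim is actually the better place to pick, because you're less likely to catch two clones at once.
- Check that they're green a day or two beforehand, with untransformed BY4741 alongside to show the autofluorescence.
- Keep them in SC-Leu, as pRS415 is gradually lost without selection. A few dark cells and some variation in brightness are normal with a CEN plasmid.
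- Freeze a good clone in 15% glycerol at -80°C to save transforming again next time.

If you'd like more even plates, spread about a third as much of today's transformation in 150 to 200 µl, or shake it around with half a dozen sterile glass beads. You can tell the demonstrator that the cells are the same and the outer colonies are simply better fed.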